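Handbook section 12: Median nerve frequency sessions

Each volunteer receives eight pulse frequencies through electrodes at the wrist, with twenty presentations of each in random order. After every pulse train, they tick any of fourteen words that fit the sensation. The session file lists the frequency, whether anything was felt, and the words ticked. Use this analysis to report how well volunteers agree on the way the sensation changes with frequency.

1. Tabulate each volunteer's word proportions by frequency, using felt trials only, so detection stays separate from quality.
2. Within each volunteer, calculate d = √Σ(difference in proportion)² across words for all 28 frequency pairs. This captures change whichever words express it.
3. Correlate these distances between volunteers and average the correlations. Correlating words directly can badly understate agreement, because one person's "flutter" may be another's "throb."
4. Do not substitute baseline subtraction. Removing each word's mean still leaves their changes in different columns.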